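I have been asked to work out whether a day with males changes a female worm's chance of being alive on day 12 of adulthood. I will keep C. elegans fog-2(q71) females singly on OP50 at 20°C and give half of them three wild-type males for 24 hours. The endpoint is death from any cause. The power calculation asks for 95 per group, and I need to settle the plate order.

I should order for the calculated number, with my normal allowance for missing worms and failed matings. If I needed deaths from old age, I would budget on just 40–45% qualifying, because vulval rupture takes over half of unmated females and internal hatching about half of mated ones. I would also check those rates in a small lifelong pilot, since labs get different results. But my endpoint includes every death, so a worm lost either way is a result and needs no replacement. I will keep 95 per group, plus routine spares.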